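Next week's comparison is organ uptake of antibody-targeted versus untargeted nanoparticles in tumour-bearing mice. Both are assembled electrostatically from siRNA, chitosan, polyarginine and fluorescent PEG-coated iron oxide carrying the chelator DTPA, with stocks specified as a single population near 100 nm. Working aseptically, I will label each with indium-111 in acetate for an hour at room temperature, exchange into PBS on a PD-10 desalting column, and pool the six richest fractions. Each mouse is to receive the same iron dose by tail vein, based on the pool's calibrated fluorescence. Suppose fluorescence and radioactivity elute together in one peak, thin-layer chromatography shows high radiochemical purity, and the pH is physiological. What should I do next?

Free indium would distort organ counts by binding transferrin or, if chelated, passing into urine. High radiochemical purity after desalting makes that contribution small, and indium bound to DTPA is ordinarily stable enough for this comparison. Dosing by fluorescence is also reasonable, since it is calibrated and modest errors largely cancel when uptake is expressed per injected activity.

The single elution peak says less than it appears to. A PD-10 column separates small molecules from anything above a few kilodaltons, so intact 100 nm particles, released iron oxide cores and clusters small enough to pass through the bed all emerge together. The dye and chelator are both on the iron oxide component, so their signals would coincide in each case. Thin-layer chromatography would likewise leave all three at the origin. The only evidence about size therefore describes the stocks before labelling.

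Since then, the particles will have gone from acetate into PBS. Chitosan has a pKa near 6.5 and loses most of its charge at pH 7.4, salt screens the remaining charges, and phosphate can bridge polyarginine chains. PEG gives some protection, but an electrostatic assembly could still loosen or clump. Even a small aggregated share would matter, because tail-vein blood reaches the lungs first, where capillaries about five micrometres wide trap large clusters. Just 5% of the dose lodged in 0.15 g of lung would read as over 30% per gram, and heavier aggregation could cause embolism. Smaller clusters would favour liver and spleen. The antibody may change this tendency, making a size difference look like targeting.

The next step is to measure both final pools by dynamic light scattering against their stocks, at injection concentration and after the expected holding time. If radioactive samples cannot enter the instrument, use identically processed batches made with nonradioactive indium. Aggregation is a credible risk rather than a certainty, but the existing checks clearly cannot exclude it. Inject only if both remain a single population near 100 nm.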